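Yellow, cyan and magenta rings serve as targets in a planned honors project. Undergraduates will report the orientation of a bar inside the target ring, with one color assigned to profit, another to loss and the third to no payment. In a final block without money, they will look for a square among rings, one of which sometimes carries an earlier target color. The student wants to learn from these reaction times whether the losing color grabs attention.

Most people would first deduct a little for a correct loss response and more for a miss, to keep participants searching. Consider what that teaches. If attending raises the chance of being correct by d, its expected return is d × (payoff when correct − payoff when missed). Deductions of 10¢ and 25¢ yield d × 15¢, a profit. Capture could then simply reflect reinforcement, although that explanation remains an inference.

For attention to be costly, the bracket must be negative. Give all errors and timeouts zero, and let correct loss responses bring −10¢ with 80% probability and +10¢ otherwise. The bracket becomes −6¢, against +6¢ for gain with opposite odds and zero for neutral. Responding largely survives when participants are not told the rules.

Equal successes require presentations proportional to 1/accuracy. Always drawing the color with the smallest correct total achieves this, at roughly a fifth more loss trials than gain trials.

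The derivation assumes that people answer when they find the ring. Spotting it and withholding would make attention profitable again. So ask what caused their outcomes, and test whether those citing color show greater loss capture.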